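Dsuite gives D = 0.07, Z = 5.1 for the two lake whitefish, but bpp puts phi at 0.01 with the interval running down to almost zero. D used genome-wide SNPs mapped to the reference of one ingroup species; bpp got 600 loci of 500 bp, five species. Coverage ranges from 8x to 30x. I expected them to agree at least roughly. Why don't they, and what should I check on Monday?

They may well agree. D measures an imbalance among discordant sites, so it is not an admixture proportion, and 1% introgression can produce D = 0.07 when incomplete lineage sorting is modest. Your bpp run also saw only 300 kb, with roughly six loci's worth of introgressed ancestry per lineage at that phi. My best bet is weak gene flow that bpp lacks the power to resolve, but mapping bias needs excluding.

I would check these in order.

1. Compare like with like. Read the f4-ratio in the Dsuite output and see whether it falls within the phi interval. If so, there is little to explain. Confirm that jackknife blocks exceed the scale of linkage, ideally spanning several megabases, or Z will be inflated.

2. Test for reference and coverage bias. Samples at 8x lose heterozygotes and can be pulled towards the reference, which matters most if P1 and P2 differ in depth and the reference is P3 or its close relative. Downsample to equal depth, remap to an outgroup and recalculate D, preferably also with ANGSD single-read sampling. A collapse towards zero points to an artefact.

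3. Remove collapsed paralogues, which are common after the salmonid genome duplication. Mask regions with excess depth, excess heterozygosity or poor mappability in both datasets, then check that D is spread across chromosomes.

4. Check the bpp model. A wrong direction or an unsampled donor can shrink phi, so fit those alternatives. Keep heterozygotes as ambiguity codes with phasing switched on, and mask uncalled bases rather than filling them from the reference.

If D survives, run bpp on 2,000 to 5,000 loci and test phi with a Savage-Dickey Bayes factor. Using just the trio and outgroup saves time, but also run all five species, with and without any major gene flow elsewhere. Those choices can change the verdict on a weak event if you have only one sequence per species, so treat a conflict as unresolved. If the test remains inconclusive, simulate under your fitted model and see whether it predicts D near 0.07. You can then report significant allele sharing, with an upper bound on the amount that holds across the fits.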